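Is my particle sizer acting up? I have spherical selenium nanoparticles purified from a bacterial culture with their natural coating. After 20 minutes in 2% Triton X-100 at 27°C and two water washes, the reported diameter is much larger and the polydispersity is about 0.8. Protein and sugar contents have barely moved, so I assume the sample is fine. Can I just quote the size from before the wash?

No, your particles may really have aggregated. Triton can do that while leaving most protein and sugar in place. It can even cause more clumping than boiling 10% SDS, which strips more coating. You also haven't measured lipid, which may be the largest part of that coating.

Start with electron microscopy of washed and untreated material. Look at several fields, since singles and clusters can coexist. At your polydispersity, the instrument's exact diameter isn't trustworthy.

Next, repeat the wash on three independent batches with matched untreated controls, recording size, polydispersity and zeta potential in water in triplicate.

Treat composition as its own question. Extract pelleted particles with 2:1 chloroform:methanol and run a sulfo-phospho-vanillin assay at 540 nm against oleic acid, remembering that it misses saturated fatty acids. Calculate each component's loss as 1 − treated/untreated, using amounts per milligram of dry particles.

Switching to SDS needs the same checks. For unknown reasons, one strain's particles may hold their size or grow progressively as coating comes off. Experience across labs is mixed, so verify either detergent's effect yourself.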